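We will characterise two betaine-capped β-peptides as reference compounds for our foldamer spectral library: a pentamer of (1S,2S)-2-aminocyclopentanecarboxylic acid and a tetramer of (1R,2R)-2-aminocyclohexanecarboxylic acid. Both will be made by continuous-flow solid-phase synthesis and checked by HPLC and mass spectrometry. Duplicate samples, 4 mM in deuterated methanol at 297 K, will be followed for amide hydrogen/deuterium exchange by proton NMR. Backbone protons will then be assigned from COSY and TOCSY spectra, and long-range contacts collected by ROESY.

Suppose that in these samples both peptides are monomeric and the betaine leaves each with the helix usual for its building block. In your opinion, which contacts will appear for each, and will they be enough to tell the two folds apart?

ROESY detects protons within roughly 5 Å of each other, so contacts between non-adjacent residues reveal a helix's register. Oligomers of trans-aminocyclopentanecarboxylic acid usually form a 12-helix, with about 2.5 residues per turn, while the cyclohexane analogues usually form a 14-helix, with about three.

The pentamer should therefore show CβH(i)–CαH(i+2) and CβH(i)–NH(i+2) contacts, possibly with CβH(i)–NH(i+3). The tetramer should show the characteristic CαH(i)–CβH(i+3) contact between residues 1 and 4, together with NH(i)–CβH(i+2) and NH(i)–CβH(i+3). Amide cross-peaks will fade as deuterium exchanges in, so they are best collected on fresh samples or in CD3OH, but the carbon-bound contacts will persist. Slow exchange of the hydrogen-bonded amides would support folding without identifying the helix.

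Methanol does favour internal hydrogen bonds, and these short peptides could be less ordered in water. That would matter if the spectra were meant to establish their aqueous structures. Here both are references measured in the same solvent, and their folds in that solvent are the ones being compared, so the conclusion is unaffected.

Yes, the contacts will be enough to distinguish them. Repeated i to i+2 contacts from CβH to CαH identify the pentamer's 12-helix, and the i to i+3 contact from CαH to CβH identifies the tetramer's 14-helix, making them suitable library entries for methanol at 297 K.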